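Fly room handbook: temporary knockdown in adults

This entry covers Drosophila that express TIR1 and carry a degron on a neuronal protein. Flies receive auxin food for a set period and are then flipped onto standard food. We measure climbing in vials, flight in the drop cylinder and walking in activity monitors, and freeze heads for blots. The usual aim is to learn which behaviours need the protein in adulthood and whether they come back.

1. Before choosing a feeding period, chart when each behaviour fails on uninterrupted auxin. Begin with exposures of about 1 to 24 hours, extend them if depletion is slow, and stagger them so that flies are tested at one age. This matters most because behaviours can trail protein loss by very different intervals. Flight is not necessarily first, and a chart made at another life stage may have the wrong order.

2. Mark the proposed flip on that chart. Behaviours with later onsets will probably pass their tests that day, so a pass cannot show that the protein is dispensable.

3. Blot heads after the flip for each feeding period. Degraded protein has to be made again, which may take days and may be slower after longer feeding. For reversibility work, use the briefest feeding that yields your defect.

4. Count exposure to low protein from the band's disappearance until its return. The neurons are still deprived on standard food. If this span exceeds a behaviour's delay, that behaviour may collapse after the flip, even while another improves.

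5. Run all three assays at the flip and 24 and 48 hours afterwards, with controls of the same age. Include those that looked normal, since only they can reveal a newly appearing defect. Enter each as unaffected, recovering, persistently impaired or delayed in onset.

6. Test tagged flies with and without TIR1 on standard food. A difference suggests background degradation and may identify a behaviour that tolerates brief loss but suffers under a long partial shortage.

7. Report late defects together with the blot. If the band is still weak, the behaviour may simply require more protein, and permanent injury is unproven. Restricting TIR1 to neurons can test where the requirement lies.

These sampling times are borrowed from a single worm protein, so establish them afresh for every target, dose and TIR1 variant. Late failure is less likely if the protein returns promptly or the assay directly reports its activity.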